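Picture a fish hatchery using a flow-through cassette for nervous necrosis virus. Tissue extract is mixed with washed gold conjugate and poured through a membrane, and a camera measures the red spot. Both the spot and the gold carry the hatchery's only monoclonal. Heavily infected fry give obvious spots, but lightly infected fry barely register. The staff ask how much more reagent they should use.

Ask yourselves who gets to the virus first. The gold does, and the membrane has only moments to find a leftover site. So a thicker antibody coat or a larger gold dose can make the spot paler, even with no free antibody and a virus covered in repeats.

Will that happen here? You have to test it, because the evidence is slim, comes from strips and varies by lab. The best optical density can be as low as 0.5, or signal can climb until background stops you at 4 to 6.

Draw a grid. Your rows are 0.5, 1, 1.5 and 2 times the smallest antibody loading that keeps gold stable in salt. Block, wash and check each for aggregation. Your columns are optical densities of 0.5, 1, 2, 4, 6 and 8, all at equal volume. In every square, run blanks and weak tissue extract twice. Take the strongest stable spot with clean blanks, and enlarge the grid if that square is outermost. Then verify the detection limit on replicate dilution series.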